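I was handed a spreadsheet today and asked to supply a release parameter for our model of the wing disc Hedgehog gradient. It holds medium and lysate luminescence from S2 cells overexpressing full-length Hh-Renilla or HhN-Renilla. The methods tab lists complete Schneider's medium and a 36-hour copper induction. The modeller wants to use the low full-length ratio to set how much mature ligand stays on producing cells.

Before giving her a number, I need to know how much of that lysate is mature ligand. These cells make no cholesterol, and serum alone may not support cleavage of so much Hedgehog. Precursor stuck in the endoplasmic reticulum still emits light, so I could end up modelling a sterol shortage as membrane retention.

I'll request a rerun with water-dispersible cholesterol, given to both constructs for five days beforehand and throughout induction. We'll try 0, 0.5×, 1× and 2×, plus carrier alone. Signalling-domain blots will give me f = processed/(processed + precursor), and I'll take the lowest dose where f stops climbing and cells remain healthy. If supply was the trouble, full-length cleavage and secretion should improve while HhN secretion does not.

Then I'll send the dose, f, the medium/lysate ratio R, and R/f. That last estimate assumes equal luminescence and release of processed protein only. With half the lysate uncleaved, raw R would be about twofold too low. I'll also flag that this culture ratio measures neither anchor strength nor a rate in discs.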